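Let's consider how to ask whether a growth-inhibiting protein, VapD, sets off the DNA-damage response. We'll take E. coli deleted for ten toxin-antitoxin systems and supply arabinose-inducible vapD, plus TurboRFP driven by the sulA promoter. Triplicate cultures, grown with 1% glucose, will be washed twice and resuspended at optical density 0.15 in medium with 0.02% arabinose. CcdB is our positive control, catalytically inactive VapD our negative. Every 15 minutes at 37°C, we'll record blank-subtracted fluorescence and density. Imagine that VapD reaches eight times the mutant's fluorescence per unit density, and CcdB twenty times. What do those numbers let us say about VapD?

Your reading depends on whether anything besides the SOS response could produce an eightfold difference. One candidate is general stress from overproducing a protein that stops growth. However, the sulA promoter is controlled chiefly by LexA, whose cleavage requires RecA assembled on single-stranded DNA, so growth arrest alone does not usually induce it strongly. Inactive VapD controls for the burden of expression, assuming it accumulates similarly, and deleting ten toxin-antitoxin systems makes indirect activation through those systems an unlikely explanation.

The other candidate is the normalisation. The mutant culture keeps growing and diluting its TurboRFP, whereas inhibited cells have time to mature and retain theirs, and filamentation changes how density relates to biomass. As a rough estimate, these effects might contribute twofold or somewhat more. To reach eightfold from basal expression, though, cells would have to keep making reporter for hours while adding almost no mass, and overall protein synthesis and mass gain usually fall together. Your time courses will show the distinction, since real induction raises total fluorescence well beyond that of the mutant at a comparable density. These effects could alter the exact ratio but are unlikely to account for it.

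You can therefore conclude that VapD induces the SOS DNA-damage response, as reported by sulA, and that this depends on its catalytic activity. Its reporter response is substantial but smaller than CcdB's under these conditions. The figures do not mean that VapD causes 40% as much damage, because expression, timing and growth differ and the reporter is not linear in lesions. They also leave open whether VapD cuts DNA directly or disturbs replication indirectly. Loss of the signal in a recA or non-cleavable lexA strain would confirm the pathway, while a claim of direct cleavage would need a separate biochemical test.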